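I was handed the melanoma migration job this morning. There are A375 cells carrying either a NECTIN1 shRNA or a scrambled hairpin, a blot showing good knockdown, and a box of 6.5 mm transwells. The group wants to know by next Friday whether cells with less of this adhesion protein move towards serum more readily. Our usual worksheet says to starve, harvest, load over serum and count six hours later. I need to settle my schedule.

Above all, I must starve the cells on the insert, packed closely enough to touch, before they meet any attractant. Freshly harvested or scattered controls lack junctions and could migrate as much as the knockdown, hiding the effect.

I'll seed 40,000 washed cells per insert and leave them for 12 hours with no serum, insulin or IGF1 on either side. Then I'll gently transfer the inserts over 10% serum, fix six hours later and divide knockdown counts by scrambled counts. I'll trust a null result only if a spare control shows junctional α-catenin at transfer.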